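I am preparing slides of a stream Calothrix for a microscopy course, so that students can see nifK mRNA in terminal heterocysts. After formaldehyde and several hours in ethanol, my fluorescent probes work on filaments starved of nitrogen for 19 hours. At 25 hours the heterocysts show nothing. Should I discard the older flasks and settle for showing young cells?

Keep those flasks and fix more filaments at about 36, 48 and 60 hours, using the same long ethanol treatment. Heterocysts can pass through a blank phase and then label again, probably because a fresh envelope seals better than an older one. One empty slide therefore sets no upper age limit.

If signal returns, check the cells before calling them young. Low pigment fluorescence with a thick wall in brightfield marks maturity. Count the proportion labeled separately for young and mature cells. Evidence for recovery is limited to one Anabaena strain, so try this before the course.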